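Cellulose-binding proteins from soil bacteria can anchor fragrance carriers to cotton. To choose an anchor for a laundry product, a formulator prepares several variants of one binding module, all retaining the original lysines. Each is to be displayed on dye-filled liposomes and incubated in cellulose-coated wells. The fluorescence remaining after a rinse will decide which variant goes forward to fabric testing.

The customary procedure couples every module by one EDC/sulfo-NHS recipe, yet this can silence a working binder. Substitutions outside the lysines probably change coupling yield or orientation, although how often is unknown. Instead, fix the point of attachment. Add the same terminal Avi-tag to each module, away from its cellulose-binding face, and biotinylate it with BirA. Clear the free biotin, then load equal molar amounts onto portions of one streptavidin-liposome batch. Discard no candidate for a blank reading after random coupling until it has been retested this way.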